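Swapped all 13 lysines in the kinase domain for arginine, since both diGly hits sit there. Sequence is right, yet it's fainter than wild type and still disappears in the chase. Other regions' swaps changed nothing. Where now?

My best bet is that 13 substitutions destabilized the kinase domain, so the mutant is now cleared by quality control, masking any loss of the normal route. Arginine keeps the charge but isn't always neutral, so a block can disappear on schedule even when one of its substitutions alone would stabilize the protein. Starting fainter than wild type fits that, though it doesn't prove misfolding. You also replaced the catalytic lysine in the beta-3 strand, and losing activity can itself change turnover. I wouldn't rule out your two sites on this construct.

Go back to wild type and mutate just the two diGly lysines, singly and together. Make a fourth construct that also removes their nearest exposed neighbors, as few as possible, using a structure or AlphaFold model and sparing the catalytic lysine and any buried salt bridges. If a hit is the catalytic lysine, compare it with a kinase-dead control mutated at the DFG aspartate. Chase these beside wild type with a cotransfected GFP control, comparing starting levels before normalizing each to its own time zero, and keeping exposures linear.

While cloning, treat wild type and the 13-site mutant for four to six hours with 10 µM MG132, 1 µM of the E1 inhibitor TAK-243, or 100 nM bafilomycin, and blot both soluble and pellet fractions. More mutant in the pellet, or more bound Hsp70, supports misfolding. Rescue by both MG132 and TAK-243 means degradation still needs ubiquitin, MG132 alone suggests a ubiquitin-independent route, and bafilomycin points to lysosomes. If your antibody recognizes the kinase domain, reprobe for a tag, since a damaged epitope could explain the faintness.

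If the smaller mutants express normally but still disappear, the next likeliest explanation is that the ligase uses whichever lysines remain, which would also explain the uninformative swaps elsewhere. Combine the double mutant with those regional swaps, starting with disordered regions, where large swaps are probably safer. Check your tag too, since FLAG and Myc both contain lysine. Repeating diGly mapping on the double mutant can reveal the substitute sites.

If that fails, map the degron with truncations or phosphosite mutants, and try 1 µM MLN4924 to test for a cullin ligase. One degron mutation often stabilizes a protein when no lysine combination will.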